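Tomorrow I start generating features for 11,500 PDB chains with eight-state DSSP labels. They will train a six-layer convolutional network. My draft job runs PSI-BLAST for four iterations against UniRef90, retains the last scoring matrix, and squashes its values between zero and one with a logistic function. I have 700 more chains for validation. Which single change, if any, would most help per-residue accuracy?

Your fourth iteration may cost about two points, probably because it includes distant homologs with different local structure. Stop at two and keep both matrices, using `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` with `-out_ascii_pssm`. Give each residue both sets of 20 log-odds alongside its one-hot code. Retaining the first matrix is the important part, although skipping the logistic function may add a little. Evidence across groups is mixed, so train both versions with a few seeds and let your 700 validation chains decide.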